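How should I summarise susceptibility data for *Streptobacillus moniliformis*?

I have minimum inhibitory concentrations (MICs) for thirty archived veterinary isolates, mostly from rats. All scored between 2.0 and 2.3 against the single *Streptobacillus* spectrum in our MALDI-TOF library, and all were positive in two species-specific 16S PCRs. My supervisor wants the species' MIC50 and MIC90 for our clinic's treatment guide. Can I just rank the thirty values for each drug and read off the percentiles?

The arithmetic is fine, but first establish which isolates belong in it. So far you have identified the genus. A sister species with only about 90% genome identity can share enough protein peaks to score above 2.0 when it has no entry of its own, even though distant relatives fail clearly. It can share the PCR primer sites too. Your percentiles could therefore describe a mixture, and with thirty isolates, just a few can determine the MIC90.

1. Since your library lacks the close relatives, relabel every isolate "*Streptobacillus* sp.", whatever its host. Keep the presumptive species in the notes.

2. Sequence almost all of 16S, including the first 300 bases, and compare it with type strains. True members should match at about 99.8% or better. Sister species can exceed 98%.

3. Align and join *groEL*, *recA* and *gyrB*, then make a bootstrapped maximum-likelihood tree including type strains and several confirmed isolates. Accept only isolates within the *S. moniliformis* cluster. Sitting beside it is not enough.

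4. Resolve uncertain placements by average nucleotide identity to the type strain, calculated both ways, using the 95–96% boundary. Leave unmatched isolates as "sp." Neither biochemical cards nor G+C content can settle this.

5. Add spectra from the confirmed strains to your library. Use both scores and a spectral dendrogram to see whether the nearest relative separates before trusting future calls.

Now rank the MICs of the confirmed members. For n isolates, take the values at positions 0.5n and 0.9n, rounding up. State n, and list the other isolates separately.

You may lose none of the thirty. Evidence for the false match is limited, labs have had mixed results, and its frequency is unknown. Comparing your sequence identifications with the original calls will show whether it affected your collection.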